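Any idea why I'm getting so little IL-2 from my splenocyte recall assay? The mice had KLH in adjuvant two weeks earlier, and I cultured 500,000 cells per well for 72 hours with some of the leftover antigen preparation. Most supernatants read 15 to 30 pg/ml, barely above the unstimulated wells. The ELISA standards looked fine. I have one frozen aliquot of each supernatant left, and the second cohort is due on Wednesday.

Most likely you sampled too late. Recall IL-2 usually peaks at around 24 to 48 hours and is then consumed by the dividing T cells, so a good response can look nearly blank at 72.

Spend the frozen aliquots on IFN-gamma, which accumulates, or on a bead panel that adds IL-5, IL-13 and IL-17. If you used alum, prioritise IL-5 or IL-13. A clear signal over unstimulated wells points to timing. If everything is flat, suspect the antigen preparation first, then poor cell health or weak priming.

Check what that leftover preparation was, too. If it contained adjuvant, alum or emulsion can harm the cells and make the available dose unpredictable. Even plain KLH can precipitate after freezing or long storage.

For Wednesday, I would do the following:

1. Prepare fresh, soluble, low-endotoxin KLH without adjuvant, and test 10, 30 and 100 µg/ml. Run the old preparation alongside for a couple of mice to see whether it was responsible.
2. Plate 500,000 viable cells in 200 µl in round-bottom triplicates, using complete RPMI with 50 µM 2-mercaptoethanol. Keep red cell lysis brief.
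3. Set up separate plates for IL-2 at 24 and 48 hours and effector cytokines at 72. Freeze two aliquots of each supernatant, and assay IL-2 neat or at 1:2.
4. Include medium alone, soluble anti-CD3 at 1 µg/ml and, if possible, a naive or adjuvant-only spleen to show that the response is specific.
5. If you immunised subcutaneously, culture the draining lymph nodes separately, as they often respond better than spleen.

If anti-CD3 fails, look at cell handling and medium. If it works but fresh KLH gives nothing, priming is the likely problem. Collect serum on Wednesday for anti-KLH IgG as an independent check, and if titres are poor, boost future mice and harvest seven days later. Freeze spare splenocytes as well, so you can fall back on ELISpot, which is better at detecting rare responders.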